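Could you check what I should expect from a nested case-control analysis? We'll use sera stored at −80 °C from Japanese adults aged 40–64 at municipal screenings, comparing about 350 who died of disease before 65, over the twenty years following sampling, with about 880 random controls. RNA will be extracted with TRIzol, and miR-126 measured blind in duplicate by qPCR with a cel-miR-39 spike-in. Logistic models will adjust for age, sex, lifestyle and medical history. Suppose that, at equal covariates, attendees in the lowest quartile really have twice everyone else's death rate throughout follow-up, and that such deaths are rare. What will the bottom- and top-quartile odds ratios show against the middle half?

Let's start with the expected counts. Our 880 controls split about 220, 440 and 220 across the bottom quartile, middle half and top quartile. Doubling the bottom group's death rate splits the 350 cases about 140, 140 and 70. Because deaths are rare, the odds ratios approximate rate ratios.

Now we follow the sample. Clotting releases platelet miR-126, so collection helps set the serum level, but serum avoids the PCR inhibition of heparin tubes. Storage at −80 °C preserves microRNA well. TRIzol extraction, precipitation and tube walls lose some RNA, which cel-miR-39, added after denaturation, largely tracks. Residual error should be unrelated to later death and mainly swaps people near the cutoffs. If a tenth of the bottom quartile swapped with the middle, we would get roughly 1.8. Erasing the association would require almost random ranking.

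Could undiagnosed cancer at sampling create the association? That would concentrate the excess in the first few years, whereas we have stipulated a doubling throughout twenty years. It therefore doesn't change our prediction, although the association needn't be causal.

We should expect an adjusted odds ratio near 2 for the bottom quartile, perhaps slightly attenuated by assay noise, and near 1 for the top, since it shares the middle half's death rate. Rough 95% intervals are 1.5–2.7 and 0.7–1.4, respectively, and will be somewhat wider after adjustment.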